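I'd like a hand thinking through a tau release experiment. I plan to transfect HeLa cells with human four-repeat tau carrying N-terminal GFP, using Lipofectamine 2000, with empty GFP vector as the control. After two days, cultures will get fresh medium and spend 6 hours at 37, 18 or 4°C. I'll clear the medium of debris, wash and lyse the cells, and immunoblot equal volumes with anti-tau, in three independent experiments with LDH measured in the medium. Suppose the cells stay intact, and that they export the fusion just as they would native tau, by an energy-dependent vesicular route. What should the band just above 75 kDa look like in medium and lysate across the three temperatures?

That band is the intact fusion, with GFP adding about 27 kDa to tau. One might wonder whether the tag is driving export, since misfolded GFP can be secreted. That would matter if the fusion left by a different route or at a different rate from native tau, but you have specified that it behaves identically, so the prediction is unaffected.

Vesicular traffic slows sharply at 18°C and essentially stops at 4°C. The fresh medium removes previously released protein, and intact cells contribute little leakage, so LDH should be low throughout. The cells, however, hold two days of accumulated fusion, and six hours of export should remove only a small fraction of it. Cooling also slows both synthesis and degradation.

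Expect the medium band to be clearest at 37°C, much fainter at 18°C and barely detectable or absent at 4°C. The lysate band should be strong and roughly equal at all three temperatures, and the GFP-only lanes should show no anti-tau band at that position.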